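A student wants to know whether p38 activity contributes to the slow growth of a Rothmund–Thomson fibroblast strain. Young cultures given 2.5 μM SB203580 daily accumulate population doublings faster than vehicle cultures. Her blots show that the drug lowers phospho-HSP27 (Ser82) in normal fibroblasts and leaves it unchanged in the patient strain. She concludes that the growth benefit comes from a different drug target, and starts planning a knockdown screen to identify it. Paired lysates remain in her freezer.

**1. Do her data justify leaving p38 out of the screen?**

They do not. She assumes that unchanged phospho-HSP27 means p38 stayed active. In fibroblasts from these patients, that signal can survive effective inhibition, probably through another kinase acting on Ser82. Its response in normal cells cannot settle the matter. The pattern rests on little evidence, so she needs to test her own strain.

**2. Which measurement should come before any screening?**

She should blot the stored pairs for total MK2, which p38 phosphorylates directly. With good separation at 45–50 kDa, the vehicle sample should show two bands, the upper being the activated form. Inhibition is confirmed if only the lower band remains after treatment. Without a vehicle doublet, she cannot tell.

**3. If the upper band is gone, how should she explain the faster growth?**

Growth improved while p38 was blocked, so p38 remains a leading candidate and her reason for excluding it disappears. Off-target effects are still possible. Testing a chemically unrelated p38 inhibitor, also verified through MK2, is a sensible next experiment.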